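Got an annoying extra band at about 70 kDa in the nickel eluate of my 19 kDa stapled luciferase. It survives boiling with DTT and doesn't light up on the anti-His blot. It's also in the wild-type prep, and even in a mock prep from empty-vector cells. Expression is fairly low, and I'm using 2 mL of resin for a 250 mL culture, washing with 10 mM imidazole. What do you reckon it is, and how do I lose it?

Assuming you're expressing in E. coli, my bet is ArnA (74 kDa), followed by GlmS (67 kDa) or the chaperone DnaK (69 kDa). The mock prep shows that it's a host protein, unrelated to your staple. With little target, lots of resin and a mild wash, you're leaving plenty of nickel free for weak binders.

I'd make the first three changes together:

1. Cut the resin to about 0.2 mL of settled bed. That still holds several milligrams and lets your luciferase outcompete contaminants.
2. Load in 20 mM imidazole with 300 to 500 mM NaCl at pH 8, binding for about 30 minutes in the cold.
3. Wash with 20 bed volumes of 40 mM imidazole, then five of 60 mM, and elute at 250 mM. Run every fraction on a gel the first time, in case your protein comes off early.
4. If the band persists, try a wash containing 5 mM ATP, 10 mM magnesium chloride and 50 mM KCl. Release by ATP points to DnaK.
5. Fall back on cobalt resin, which binds fewer host proteins, or Superdex 75, which should separate these sizes easily.

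To rescue your current eluate, desalt or dilute it to 20 mM imidazole and rebind it to the smaller bed. I wouldn't bother with a 50 kDa spin filter, as these fractionate poorly.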